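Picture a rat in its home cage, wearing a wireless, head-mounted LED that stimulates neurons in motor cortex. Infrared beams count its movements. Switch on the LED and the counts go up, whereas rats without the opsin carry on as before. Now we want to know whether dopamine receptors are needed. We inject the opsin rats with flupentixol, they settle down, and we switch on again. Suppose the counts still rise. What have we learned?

We have learned only that drugged rats move when a light comes on. Our controls ignored it undrugged, but a drug can change the response to light itself. Evidence for that is limited, so check it in your own cages. Give opsin-free rats the same injections and illumination. For every rat, take light-on minus baseline counts per minute. Then subtract the drugged controls' mean change from the drugged opsin rats' mean change. You may claim survival only if that difference is reliably positive. A wide interval spanning zero leaves the question unanswered.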